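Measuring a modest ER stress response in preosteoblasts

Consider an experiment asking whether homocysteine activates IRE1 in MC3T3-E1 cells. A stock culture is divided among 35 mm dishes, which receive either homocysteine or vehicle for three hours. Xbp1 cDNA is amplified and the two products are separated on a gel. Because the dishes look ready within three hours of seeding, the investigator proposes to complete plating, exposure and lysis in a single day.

Attached cells are not necessarily resting cells. Routine passaging induces substantial Xbp1 splicing in this line, with a peak near six hours and a return to baseline by 24 hours. The proposed harvest coincides with that peak, so a modest induction could be obscured. Subtracting the vehicle value is unreliable, because the two responses may not add as splicing saturates. The background follows cell spreading and persists when EDTA replaces trypsin.

The remedy is to seed at least 24 hours before exposure. Allow for roughly one doubling per day so that dishes remain subconfluent, and match and record the surface and time since plating. Harvest treated and vehicle dishes together, including a positive control given 2 mM DTT for 6 hours. Amplify across the 26-nucleotide intron and report spliced/(spliced + unspliced) for controls as well as treated samples.

If controls show more splicing than a subconfluent culture undisturbed for about 48 hours, extend the wait. Recovery between 9 and 24 hours has not been mapped, so any shorter interval needs its own untreated time course.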